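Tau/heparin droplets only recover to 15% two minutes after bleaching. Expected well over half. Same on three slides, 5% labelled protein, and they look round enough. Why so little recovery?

My best bet is that the droplets have aged into a gel. Heparin binds tau tightly and promotes its aggregation, so mobility can fall within tens of minutes to hours. Droplets that rounded up while liquid stay round after they set, so shape tells you little.

The quickest test is to mix a fresh sample and bleach at about 5, 20 and 60 minutes, watching for fusion too. If recovery falls with age and touching droplets stall as dumbbells, you have your answer. Work within a fixed early window, spin the tau stock hard to remove seeds, and include 1 to 2 mM fresh DTT to prevent disulfide crosslinks.

Next likeliest is that they are liquid but slow, particularly if you bleach whole droplets, which must refill from the dilute phase. Bleach a spot about 1 µm across in a droplet at least three times wider, and follow it for 10 to 15 minutes with a frame every 5 to 10 seconds. A curve that keeps climbing means two minutes was too short, whereas a low plateau means an immobile fraction. If you need faster dynamics, raise NaCl in 25 mM steps to weaken binding, stopping before the droplets dissolve, or try shorter heparin.

The third possibility is the light. If an unbleached droplet in the same field also fades, imaging is masking recovery, so lower the power and normalize to that droplet. A harsh bleach can also crosslink protein, and 5% label is more than you need. Try 0.5 to 1% and bleach only about half the signal. Better recovery at the same sample age points to the dye or the bleach.

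If fresh, gently bleached droplets still barely recover, make some from the same tau with poly(U) RNA, which usually gives more fluid droplets. Good recovery there suggests 15% is real for your heparin conditions, while poor recovery in both would send me to a fresh tau prep.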